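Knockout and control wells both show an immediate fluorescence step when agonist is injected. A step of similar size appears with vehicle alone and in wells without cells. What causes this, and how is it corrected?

This is an injection artefact, since it needs neither cells nor agonist. Most likely the added volume changes the liquid height or dilutes fluorescent background.

1. Inject plain assay buffer into cell-free wells. If the step persists, reduce the addition to about 10% of the well volume, inject more slowly and read from the bottom.
2. If only vehicle causes it, match the solvent and buffer between injectate and well, and leave out phenol red.
3. Record 10 to 20 seconds of baseline, then subtract each genotype's mean vehicle trace from its agonist traces.
4. Exclude the injection frames from every well before measuring peaks.

A real response should remain in the controls after subtraction. If none does and this is a calcium assay, check dye loading with ionomycin.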